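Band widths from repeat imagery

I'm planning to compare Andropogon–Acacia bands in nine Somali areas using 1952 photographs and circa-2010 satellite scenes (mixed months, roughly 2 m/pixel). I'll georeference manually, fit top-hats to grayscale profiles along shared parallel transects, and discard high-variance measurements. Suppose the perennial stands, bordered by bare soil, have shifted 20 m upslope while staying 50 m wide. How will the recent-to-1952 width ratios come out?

Let's draw one transect, with bright soil, a dark 50 m band, and bright soil again. The top-hat fits position, contrast and width separately. If we move both edges 20 m upslope, only the position changes. A georeferencing offset likewise affects apparent migration, while crossing the band obliquely lengthens both widths equally and cancels in the ratio.

Could the mixed months fool us? Greening changes how dark a band looks, but to change its fitted width by 20% we would need about 10 m of apparent vegetation to appear or vanish. Perennial tussocks and shrubs remain standing when dry, and these border bare soil, so we expect season mainly to alter contrast. An occasional flush of annuals could blur an edge, but is unlikely to widen bands consistently across nine areas.

We should also consider the softer 1952 photographs. A few metres of blur rounds the edges of a 50 m band without moving their midpoints much, and the variance filter should remove the worst fits.

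So we expect ratios centred close to 1, with individual scatter of very roughly 10–20%. The migration will appear separately as a shift of about 20 m in the fitted centres.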